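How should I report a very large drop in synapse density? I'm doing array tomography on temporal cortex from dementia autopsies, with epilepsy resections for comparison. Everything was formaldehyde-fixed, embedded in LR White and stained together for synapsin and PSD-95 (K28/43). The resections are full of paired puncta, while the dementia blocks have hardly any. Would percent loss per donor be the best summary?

Your puncta appear only where one antibody can bind one epitope. K28/43 binds well in mouse and surgical cortex but gives almost no specific labeling in embedded autopsy cortex, so your loss may be an artifact.

Rescreen its siblings on your own autopsy blocks: K28/77 first, then K28/74 and K28/37. The evidence is only qualitative, so titrate across several donors, checking for puncta beside synapsin on consecutive sections. Restain both groups with the best clone, and report a drop only if another reproduces it. Even then, postmortem change could contribute.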